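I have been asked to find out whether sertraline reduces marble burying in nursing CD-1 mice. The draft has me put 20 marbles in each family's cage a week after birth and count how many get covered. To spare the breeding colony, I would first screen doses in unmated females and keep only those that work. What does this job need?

I need enough burying to reduce. With pups present, C57BL/6J mothers cover about one marble in 20, and CD-1 mothers might too. I'll compare five to eight untreated dams with pups against as many without. If the first group buries zero to two and the second clearly more, I'll separate drug and vehicle dams for equal times.

The screen could also mislead me. Repeated low-dose citalopram lowers burying in separated C57BL/6J dams, but not detectably in nulliparous females. Whether or not lactation itself is responsible, I'll choose my sertraline dose in mothers.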